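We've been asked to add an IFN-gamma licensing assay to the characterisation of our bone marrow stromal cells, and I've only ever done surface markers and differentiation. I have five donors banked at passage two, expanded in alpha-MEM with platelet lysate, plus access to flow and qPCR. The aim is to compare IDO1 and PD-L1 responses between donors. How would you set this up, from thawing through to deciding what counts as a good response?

I'd compare all five donors with and without IFN-gamma at 24 hours, measuring IDO1 by qPCR and surface PD-L1 by flow.

Thaw into your usual medium and allow one recovery passage, since freshly thawed cells can respond poorly. Use one lot each of lysate and cytokine, and record population doublings. Seed six-well plates at 10,000 to 15,000 cells/cm², with separate duplicate wells for each readout. The next day, add 0, 1, 10 or 50 ng/mL IFN-gamma from single-use aliquots. The low dose can reveal differences that saturation hides. Leave out TNF-alpha unless you want to model broader inflammation.

For flow, detach with Accutase, include a viability dye and a fluorescence-minus-one control, and report median fluorescence, because nearly every cell may turn positive. Normalise IDO1 to two stable reference genes and compare stimulated delta Ct values, as its barely detectable baseline makes fold changes unreliable.

There is no universal pass mark. Expect IDO1 to rise hundreds of times or more and PD-L1 severalfold. Run three independent experiments, set provisional limits from those, and call a donor weak only if it is consistently low beyond the variation between runs. Bank extra vials of one consistent donor as your reference.

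Freeze the supernatants too, ideally including a 48-hour set, so you can confirm IDO activity with a colorimetric kynurenine assay.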